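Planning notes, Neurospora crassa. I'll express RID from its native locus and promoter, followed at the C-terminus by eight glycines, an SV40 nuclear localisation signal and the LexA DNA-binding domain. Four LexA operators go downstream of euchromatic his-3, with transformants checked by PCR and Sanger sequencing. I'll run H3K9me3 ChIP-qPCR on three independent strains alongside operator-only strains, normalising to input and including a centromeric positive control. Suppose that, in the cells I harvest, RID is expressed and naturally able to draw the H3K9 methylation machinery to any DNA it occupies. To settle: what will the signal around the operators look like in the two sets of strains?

The signal begins with the fusion protein reaching the operators. RID is expressed by assumption, the SV40 signal directs it to the nucleus, and euchromatic his-3 should be accessible. Some protein could be lost to RID's natural binding sites, and the isolated LexA DNA-binding domain binds more weakly than the full dimeric repressor. However, occupancy would have to be very low to leave no mark. Four operators offer repeated chances to bind, and an enzyme can modify nucleosomes during transient visits. The tag could also obstruct recruitment, but the flexible glycine linker reduces that risk, and nothing given suggests that the C-terminus must be free.

Once recruited, the DIM-5 complex trimethylates H3K9 on nearby nucleosomes. The mark can then be removed, diluted by replication or lost through histone exchange. These losses would have to outpace deposition to abolish the signal, which is unlikely with continuous tethering. HP1 binding and the associated deacetylation should help to sustain it, while the normal limits on spreading should keep it local.

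Next, the marked chromatin must survive crosslinking, shearing and immunoprecipitation. Compact chromatin can be partly left in the pellet, but input normalisation largely accounts for this, and the centromeric control shows whether such material is recovered. Bound LexA may displace a nucleosome from the operators themselves, but fragments of a few hundred base pairs will include its neighbours, so amplicons immediately beside the array should report the mark.

The fusion strains should therefore show clear H3K9me3 enrichment around the operators, strongest close to the array and declining with distance, although it need not reach centromeric levels. The operator-only strains should remain near euchromatic background, since a short operator array lacks the extended AT-rich character that normally nucleates Neurospora heterochromatin. Both sets should give a strong centromeric signal.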